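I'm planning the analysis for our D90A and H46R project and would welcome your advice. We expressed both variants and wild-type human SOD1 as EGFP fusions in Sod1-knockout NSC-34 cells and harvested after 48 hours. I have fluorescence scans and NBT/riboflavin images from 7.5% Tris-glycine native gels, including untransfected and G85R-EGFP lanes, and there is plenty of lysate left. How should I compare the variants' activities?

You can use the constructs you have and take the usual ratio of activity to fluorescence. EGFP causes trouble on these gels when cells make their own mouse SOD1, which migrates close enough to be counted with the fusion. That is the reason for using tdTomato in ordinary NSC-34 cells. Your cells are Sod1 knockouts, so that source of clearing is absent and recloning is unnecessary.

Start by running a dilution series of the spare lysate to confirm that both signals are linear at your loading. Look over the untransfected and G85R lanes as routine negative controls.

Next, align each pair of images and identify the fusion monomers, dimers, and oligomers. Measure the same species across lanes, remembering that dimers alone may represent little of a mutant's protein. Subtract background, divide clearing by the corresponding EGFP signal, and divide again by the wild-type ratio from that gel. Give the dimer fraction as a separate result.

Describe your values as relative activity per soluble fusion. They depend on copper loading, so they do not measure intrinsic catalytic rates.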